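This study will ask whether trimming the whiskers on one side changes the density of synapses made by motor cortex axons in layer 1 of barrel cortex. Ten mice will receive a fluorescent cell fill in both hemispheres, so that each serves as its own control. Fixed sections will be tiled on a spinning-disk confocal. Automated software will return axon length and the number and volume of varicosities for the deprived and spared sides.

**Primary measure.** We will calculate varicosity count over axon length, N / L, for each hemisphere. This can misstate synapse density, since only around three-fifths of such varicosities are expected to be synaptic (a single-animal figure), and contacts between them escape detection. Volume will not be treated as proof of a synapse. Because results are inconsistent between labs, we will check both errors here.

**Sensitivity analysis.** We will repeat the paired comparison using p × N / (s × L), where p denotes the proportion of varicosities with synapses and s the proportion of presynaptic sites detected. Both will range widely and independently by hemisphere, as pairing cannot remove any effect of trimming on them.

**Calibration.** If the conclusion changes, we will register optical stacks to volume electron microscopy using vessel branch points, on both sides of several mice. Software-detected varicosities will be scored for p, and the connecting shafts searched for s.

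**Reporting.** Calibrated densities will include the uncertainty of both proportions. If the conclusion is stable, or electron microscopy cannot be obtained, we will give raw varicosity densities and their sensitivity range.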